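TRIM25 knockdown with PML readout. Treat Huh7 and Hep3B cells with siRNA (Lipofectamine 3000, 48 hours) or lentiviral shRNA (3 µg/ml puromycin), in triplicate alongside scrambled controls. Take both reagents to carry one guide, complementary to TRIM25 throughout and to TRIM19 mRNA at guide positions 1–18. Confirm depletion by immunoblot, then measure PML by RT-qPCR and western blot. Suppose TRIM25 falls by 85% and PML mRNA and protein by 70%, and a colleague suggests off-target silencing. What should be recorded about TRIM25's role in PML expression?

Let's start with what our assays respond to. RT-qPCR and the western report how much PML message and protein remain, whatever removed them. We hope the route runs from guide to TRIM25 to PML. But TRIM19 is another name for PML, so our guide pairs directly with the transcript we are measuring.

Is that pairing enough to matter? Positions 1–18 cover the seed, the cleavage site opposite positions 10 and 11, and the supplementary pairing region. Argonaute 2 does not need the last few guide bases paired to cut efficiently. The site could be poorly accessible or missing from some isoforms, but a 70% fall is well within what we would expect from direct silencing.

Now let's imagine TRIM25 has no influence on PML at all. We would still see both proteins fall, with scrambled controls unaffected. Agreement between siRNA and shRNA argues against a lipid or puromycin artefact, but they carry the same guide, so we have repeated the same off-target exposure in both formats and both cell lines.

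We should record that this guide lowers both TRIM25 and PML, most likely by silencing each directly, and that TRIM25's role in PML expression remains undetermined. To test that role, we need at least two different TRIM25 guides without PML complementarity, or CRISPR interference, plus rescue with guide-resistant TRIM25. If our colleague is right, and there is no additional regulation, the new guides will spare PML, and restoring TRIM25 will leave it low under the original guide.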